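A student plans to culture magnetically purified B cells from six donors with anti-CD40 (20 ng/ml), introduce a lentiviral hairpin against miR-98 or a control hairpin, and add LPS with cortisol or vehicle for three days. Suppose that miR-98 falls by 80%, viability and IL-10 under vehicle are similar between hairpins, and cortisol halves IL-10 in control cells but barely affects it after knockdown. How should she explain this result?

Consider what these B cells go through. They are purified, receive a modest CD40 signal, meet viral particles, and then spend three days with LPS. Lightly stimulated B cells take up lentivirus poorly, so many could have reached the assay unmodified. However, an 80% fall in miR-98, if measured in the cultures assayed for IL-10, means that most received a working hairpin. Cortisol enters within minutes and alters transcription within hours, leaving ample time for a microRNA to affect IL-10 output.

A transduced cell also senses viral nucleic acid and has to process an abundant hairpin, either of which might alter IL-10 regardless of miR-98. But the control cells experience the same things and still respond to cortisol, while viability and vehicle IL-10 match between hairpins. To explain the result, a nonspecific effect would have to remove nearly all of a twofold cortisol response while sparing baseline production and the control cells. General stress is unlikely to do that. A sequence-specific effect, particularly on related let-7 microRNAs, remains possible, but nothing here points to it.

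She should say that cortisol's suppression of IL-10 in these stimulated B cells depends largely on miR-98. The likeliest model is that cortisol raises miR-98, which binds the IL-10 3′ UTR and reduces production. Under vehicle, miR-98 is presumably too low to be limiting, so removing it changes little, whereas under cortisol the knockdown prevents it from reaching a repressive level. Her data support the dependence, while induction and direct binding remain inferences. Measuring miR-98 with and without cortisol and comparing wild-type and seed-mutant UTR reporters would test those steps, and an independent inhibitor would strengthen the attribution to miR-98.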